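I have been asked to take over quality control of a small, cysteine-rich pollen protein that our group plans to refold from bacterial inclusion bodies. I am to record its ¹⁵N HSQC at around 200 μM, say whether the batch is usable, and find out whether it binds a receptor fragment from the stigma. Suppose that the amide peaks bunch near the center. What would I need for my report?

I would need a second spectrum before rejecting the batch. The worm domain TGM-D1 also gives bunched peaks after refolding, but many spread out at 20 μM in 10 mM CHAPS. That is unproven for my pollen protein, so I will start by diluting tenfold, stepping CHAPS to 10 mM, and checking for dispersion. I cannot trust an absence of binding in detergent either. I will leave CHAPS out, add 1.2 equivalents of unlabeled protein to labeled receptor, and look for fading or moving peaks, with a nonbinder for comparison. I will recommend remaking the batch only if the second spectrum stays bunched.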